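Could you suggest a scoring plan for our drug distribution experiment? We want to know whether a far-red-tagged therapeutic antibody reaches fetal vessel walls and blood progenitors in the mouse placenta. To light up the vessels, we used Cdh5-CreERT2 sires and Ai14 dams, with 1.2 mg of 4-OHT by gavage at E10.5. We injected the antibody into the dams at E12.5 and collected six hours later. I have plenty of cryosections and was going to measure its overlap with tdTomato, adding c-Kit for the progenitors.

First, separate the maternal and fetal sides by staining MCT1 and MCT4 alongside tdTomato. Your pulse also labels trophoblast bordering maternal blood, so antibody overlapping red signal may never have crossed the barrier. Use a confocal microscope and include both markers, since MCT4 alone makes trophoblast look unlabeled. Stain Endomucin or CD34 on neighboring sections.

Next, read across the barrier from the mother's side. You should meet red sinusoidal giant cells with large nuclei, red MCT1-positive syncytiotrophoblast I, reporter-negative MCT4-positive syncytiotrophoblast II, and then mostly red fetal endothelium. Exclude the decidua, where invasive trophoblast around vessels is labeled too. Bringing Cre through the sire prevents none of this, because trophoblast inherits his alleles.

Then score the drug within compartments defined by those markers. Report antibody-positive endothelial cells divided by all endothelial cells, and report trophoblast uptake separately. Leave signal unassigned wherever you cannot resolve the layers. Calculate reporter coverage similarly, as red marker-positive cells over all marker-positive cells, substituting length or area for syncytia.

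For progenitors, require nuclear RUNX, c-Kit and a position within a fetal vessel. Sinusoidal giant cells are rich in c-Kit and directly exposed to your injected antibody, so they could easily pass for successful delivery. Expect roughly 70% of true progenitors to be red, and score the others too. Avoid calling them placenta-derived, since aortic endothelium is also labeled.

Keep your pulse date. Moving it to E7.5 would lose most labyrinth endothelial and progenitor labeling while marking most fetal macrophages and other trophoblast populations. If you later delete a transport receptor with this driver, test deletion directly in trophoblast and endothelium, because Ai14 can recombine when another allele does not.

Finally, confirm the pattern on a few of your own placentas before scoring everything. The supporting evidence is modest and does not establish how much trophoblast is labeled, so there is no correction factor for simple overlap.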